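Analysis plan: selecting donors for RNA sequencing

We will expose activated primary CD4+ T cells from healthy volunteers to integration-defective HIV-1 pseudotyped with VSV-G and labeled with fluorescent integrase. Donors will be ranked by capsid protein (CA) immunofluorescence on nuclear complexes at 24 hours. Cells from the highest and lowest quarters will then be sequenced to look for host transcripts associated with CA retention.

Ranking samples will receive 15 µM PF74 during hours 22 to 24, followed by formaldehyde fixation, permeabilization and a 10-minute extraction in ice-cold methanol. Unlike HeLa-derived cells, these T cells keep nuclear CA largely concealed after either treatment alone, so a simpler stain could sort donors by antibody access or noise. As PF74 can disturb the complexes, any assessment of their location, integrity or DNA exposure will use untreated aliquots. Only intensities obtained with both PF74 and methanol will determine which donors are sequenced.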